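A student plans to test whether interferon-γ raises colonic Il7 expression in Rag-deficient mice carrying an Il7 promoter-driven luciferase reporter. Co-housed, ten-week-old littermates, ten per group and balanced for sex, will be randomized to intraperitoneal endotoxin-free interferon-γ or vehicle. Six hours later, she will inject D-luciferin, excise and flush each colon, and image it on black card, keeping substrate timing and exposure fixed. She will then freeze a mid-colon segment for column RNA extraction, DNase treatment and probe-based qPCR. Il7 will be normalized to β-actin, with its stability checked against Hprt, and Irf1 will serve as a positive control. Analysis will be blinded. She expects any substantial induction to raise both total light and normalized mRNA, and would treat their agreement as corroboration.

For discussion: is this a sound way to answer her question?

I want to know whether light and mRNA could rise together for some reason other than Il7 induction. Light depends on luciferin delivery, ATP, oxygen and tissue absorption as well as on promoter activity, and interferon-γ could conceivably change perfusion or permeability in the treated group alone. Fixed timing would not remove that difference. However, altered substrate delivery would not raise endogenous Il7 mRNA, so the qPCR provides a meaningful check. Excising and flushing the colon also removes light from other organs and absorption by feces.

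The qPCR has its own vulnerability, since a fall in β-actin would look like induction. Checking against Hprt addresses that, and a reference gene artifact would not increase total light. DNase treatment limits genomic signal. A change in cell composition could affect both measurements, but six hours is short for a substantial expansion of Il7-producing epithelium or stroma.

Then I consider whether the animals can respond. Rag deficiency removes mature T and B cells, but leaves interferon-γ signaling intact in the colon. Innate lymphoid cells and microbiota may set a variable baseline, which co-housed, randomized littermates should share across groups. Endotoxin-free protein removes an obvious alternative stimulus, and Irf1 will show whether the cytokine reached and activated the tissue. Six hours is plausible for both transcription and luciferase accumulation, although a negative result would apply only to that time.

Finally, the light comes from the whole colon while the RNA comes from its middle, so a strongly regional response could make them disagree. That would complicate a mismatch without undermining agreement. Nor does she need equal fold changes, which different transcript and protein lifetimes would make unlikely.

I am fairly confident that the risk of false corroboration is low, because the two measurements have largely different technical weaknesses. A rise in both would support increased colonic Il7 expression in these mice, and I would have her go ahead as planned.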